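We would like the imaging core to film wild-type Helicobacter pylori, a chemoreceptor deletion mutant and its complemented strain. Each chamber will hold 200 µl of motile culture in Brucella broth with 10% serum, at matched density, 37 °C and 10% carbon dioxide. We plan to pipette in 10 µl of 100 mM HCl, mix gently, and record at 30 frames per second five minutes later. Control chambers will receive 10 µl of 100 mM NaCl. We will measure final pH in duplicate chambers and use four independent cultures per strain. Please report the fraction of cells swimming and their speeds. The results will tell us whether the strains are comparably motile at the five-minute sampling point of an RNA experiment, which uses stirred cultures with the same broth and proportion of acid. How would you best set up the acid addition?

Your addition comes to about 4.8 mM HCl once mixed. How far that lowers the pH depends on the buffering of the broth and serum, so I wouldn't trust a calculated value, but you are measuring it. The RNA cultures have the same broth and proportion of acid and should settle at much the same pH. The NaCl chambers cover the dilution, the added chloride and the disturbance of pipetting.

The acid does leave the tip at about pH 1, so a few cells will briefly meet something far harsher than the final mixture. With prompt mixing, that lasts seconds and involves a small part of the chamber, and acid entering a stirred culture makes a similar short-lived plume. All three strains get the same treatment. Diluting the stock would soften the plume, but the larger volume would dilute the broth and move you away from the experiment you want to match.

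Could the chamber still be uneven at five minutes? That would matter with these strains, because the wild type might swim away from an acidic patch while the mutant stayed in it, and a difference in sensing would then look like a difference in motility. Diffusion alone would not reliably even out several millimetres in that time. However, you are mixing, and a few pipette strokes will readily make 200 µl uniform. You are also scoring swimming fraction and speed, which need no gradient, and 30 frames per second is adequate for both.

The chamber then sits still while the RNA cultures keep stirring, so oxygen supply could differ. Over five minutes, in a small volume at matched density, I expect little effect on the comparison, though I am less sure that absolute speeds will carry over.

I would add the acid just as you propose. Mix immediately with a fixed number of slow strokes from a pipette set to about 100 µl, since the 10 µl tip moves too little liquid, and do the same for the controls.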